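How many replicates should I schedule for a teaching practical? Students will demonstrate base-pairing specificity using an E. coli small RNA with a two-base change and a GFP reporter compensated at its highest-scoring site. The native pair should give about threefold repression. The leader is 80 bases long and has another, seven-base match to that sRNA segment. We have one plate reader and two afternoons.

Best answer: Settle the strains before the replicates. Your demonstration assumes that an alteration removes only what you aimed at, but parts often do double duty, and the extra loss can erase the signal you wanted. In yeast, removing GFP's lysines to spare stalled chains from destruction also leaves less GFP, possibly through misfolding, and the aggregates being sought go undetected in plain extracts.

Your two-base change may similarly remove pairing at both matches. If both are needed, the class will find no rescue and conclude that pairing is irrelevant, however many wells they fill.

The same sRNA bases can serve two mRNA sites, so check the leader and early coding region for all matches, including wobble pairs. Then pilot four reporters: native, compensated at either site, and compensated at both. Cross them with empty vector, wild-type sRNA and mutant sRNA, making twelve strains. Either single-site reporter may still respond to wild-type sRNA even if its site is real. Give students a reporter that switches cleanly, and set replicate numbers from its pilot scatter.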